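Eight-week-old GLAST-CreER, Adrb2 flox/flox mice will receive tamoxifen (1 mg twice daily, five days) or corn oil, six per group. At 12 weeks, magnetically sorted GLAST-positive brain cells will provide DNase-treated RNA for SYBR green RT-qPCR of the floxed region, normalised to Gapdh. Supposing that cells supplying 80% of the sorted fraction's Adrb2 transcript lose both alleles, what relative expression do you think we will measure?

If cells supplying 80% of the transcript lose both alleles, 20% should remain. That figure already allows for contaminating cells and astrocytes that escape recombination, so I need only ask whether the treatments or handling shift it.

Tamoxifen acts on oestrogen receptors, and activated Cre can stress cells, so either might lower Adrb2 independently of deletion. The corn oil group would not control for that. However, dosing ends more than three weeks before collection, by which time the drug should be largely cleared and the old message long decayed. Any lingering effect could also act only on cells that still have the gene. Even a 25% suppression there would move the result from 0.20 to just 0.15, and I see no reason to expect that much. Corn oil itself is common to both groups.

Dissociation enzymes, antibody, beads and columns can stress cells and alter which ones are recovered, but both groups go through the same steps. Sorting relies on GLAST, and both carry the same Cre driver, so recovery should be comparable. Gapdh would need to shift by a whole cycle to double or halve the answer, which is unlikely this long after treatment.

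SYBR green reports any double-stranded product, and Adrb2 has no introns, so genomic DNA would look just like cDNA. The DNase step addresses this. A no-RT control lying at least five cycles later would limit that contribution to about 3% of the signal, and a melt curve would reveal primer dimers. Because the amplicon lies within the floxed region, any truncated transcript from the deleted allele will not be counted.

I expect relative expression of about 0.20 compared with the corn oil controls. That is an 80% reduction, corresponding to a ΔΔCt of about 2.3 cycles.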